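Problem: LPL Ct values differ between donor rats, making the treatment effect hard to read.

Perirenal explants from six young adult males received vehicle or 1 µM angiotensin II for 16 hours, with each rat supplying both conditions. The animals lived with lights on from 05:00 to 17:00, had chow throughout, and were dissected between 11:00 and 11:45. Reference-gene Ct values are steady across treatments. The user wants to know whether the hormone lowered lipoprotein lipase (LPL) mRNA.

Run the ordinary paired analysis on these samples. Subtract reference Ct from LPL Ct, then subtract each rat's vehicle value from its treated value to get ΔΔCt. Test those six values against zero and report fold change as 2^(−ΔΔCt). Pairing removes the baseline differences between donors.

Suppression can be missed when perirenal fat comes from fasted rats, or is taken at lights-on or in the middle of the night. These donors were fed and were dissected about six hours into the light phase, when the tissue is responsive, so the collection needs no change.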